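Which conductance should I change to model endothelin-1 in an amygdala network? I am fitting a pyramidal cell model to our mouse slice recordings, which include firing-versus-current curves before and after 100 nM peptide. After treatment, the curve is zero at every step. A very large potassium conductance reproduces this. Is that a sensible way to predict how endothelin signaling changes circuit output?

Blood vessels in acute slices still constrict in response to endothelin-1, and from about 1 nM this destabilizes recordings and can wipe out spiking. Your flat curve may therefore reflect tissue movement or injury. Fitting a conductance to it would carry that artifact into every network prediction.

Get new calibration data first. Have the experimenter image a large vessel near the electrode before and during 50, 100 or 200 pM, changing slices between doses. Use the highest level at which vessel and tissue remain still and series resistance stays within 15% of baseline over 30 minutes. Expect around 200 pM, which is 500 times below your dose. That boundary is only loosely established, hence the imaging.

Collect responses to 500 ms injections from 0 to 500 pA, plus time-matched vehicle data. Fit the change in threshold current and firing rate, which should show partial suppression. Those curves alone will not identify a particular channel.

Leave the 100 nM data out even if an antagonist prevents the silencing, because it would also block vascular receptors.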